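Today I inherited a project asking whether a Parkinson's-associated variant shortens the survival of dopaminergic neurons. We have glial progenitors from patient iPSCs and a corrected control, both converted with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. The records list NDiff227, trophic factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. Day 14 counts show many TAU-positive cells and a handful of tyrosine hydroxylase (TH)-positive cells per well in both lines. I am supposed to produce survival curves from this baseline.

A quick set of curves would turn the chance loss of two or three cells into an apparent genotype effect. My baseline is probably tiny because this medium makes neurons from glial progenitors while yielding few that express TH. CHIR99021 earns its place in fibroblast conversion, but here it works against me, as does the base.

I will reconvert both lines, aiming for about an order of magnitude more TH-positive cells. Doxycycline stays at 2 µg/mL from the day after transduction. On day 3, glial medium gives way to Neurobasal plus B27 with our usual trophic factors. All five cocktail components go, with no early pulse. Support for this comes from few cultures, so I will also try both bases with the cocktail complete, lacking CHIR99021 and absent, across separate batches, then use one medium for both genotypes.

My new baseline will be TH-positive cells per well and per TAU-positive neuron, backed by DDC staining. Leftover glia will divide more, so I will follow Ki67 and GFAP and avoid normalizing survival to total nuclei.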